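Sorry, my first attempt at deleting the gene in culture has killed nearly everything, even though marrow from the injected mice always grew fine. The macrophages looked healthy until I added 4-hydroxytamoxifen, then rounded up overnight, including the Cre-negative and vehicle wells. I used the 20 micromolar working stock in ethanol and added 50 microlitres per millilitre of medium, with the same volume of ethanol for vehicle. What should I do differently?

The ethanol almost certainly killed them. Adding 50 microlitres per millilitre gives about 5%, which explains the dead vehicle wells. Your 1 micromolar drug dose is reasonable.

1. Make a 1 to 2 millimolar stock in ethanol from powder or your concentrated master, and store it in the dark at minus 20 degrees.
2. Dilute it 1:1,000 or 1:2,000, respectively, into warm medium before feeding, keeping ethanol at or below 0.1%. Match the vehicle.
3. Treat fresh macrophages for 48 to 72 hours with M-CSF, keeping your Cre-negative controls and adding an untreated well.
4. Confirm protein loss before adding RANKL.

If the drug wells still suffer while vehicle wells look healthy, try 0.25 to 0.5 micromolar.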